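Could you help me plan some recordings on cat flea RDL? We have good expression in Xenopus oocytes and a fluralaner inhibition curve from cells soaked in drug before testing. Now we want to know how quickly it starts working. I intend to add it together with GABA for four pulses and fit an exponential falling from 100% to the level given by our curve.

Hold off on that fit, because it only allows the current to fall. An allosteric antagonist can increase current on first contact. On unexposed Drosophila RDL, lotilaner arriving with low GABA lifts the first peak to about 130% before later peaks settle near 70%. Your soaking protocol would hide such a rise and could overstate early block. The evidence is narrow, so treat fluralaner on flea receptors as an open question.

Find a GABA concentration at or below EC10, which leaves room for an increase. In a cell that has never seen drug, record five 30-second control pulses at one-minute intervals. Then start drug and GABA simultaneously for your four pulses.

Express every peak and end-of-pulse current as a percentage of its counterpart in the last control. Above all, inspect pulse one alone, since averaging can cancel a rise against later block.

In other cells, confirm that fipronil inhibits the first pulse and that a chirally pure inactive enantiomer stays within about 10% of control. Choose a kinetic model after seeing those traces.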